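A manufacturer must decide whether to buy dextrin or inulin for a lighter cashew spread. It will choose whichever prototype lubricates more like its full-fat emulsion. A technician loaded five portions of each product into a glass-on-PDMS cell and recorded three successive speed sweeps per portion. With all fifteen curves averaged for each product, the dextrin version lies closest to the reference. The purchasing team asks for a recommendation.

Only five of each product's fifteen curves began with spread that had never been rubbed.

Question 1. Why could that affect the purchase?

Sliding seems to break emulsions and deposit fat that reduces subsequent friction. The reduction varies by formulation. If the reference breaks readily, pooling sets the target too low, and a prototype could win by resembling damaged spread.

Question 2. How should the ingredient be chosen?

For each product, calculate the mean and standard deviation of the five initial sweeps at every speed. Compare those curves at the boundary peak and at speeds agreed beforehand, including some within 2–200 mm/s, the suggested range for eating. Recommend the closer match if the scatter allows a distinction. Confirm by tasting, because initial sweeps are not proven to predict mouthfeel better.

Question 3. What are the remaining curves good for?

They indicate shear stability. Average second and third sweeps separately, and divide each portion's first-to-third fall in peak friction by its first peak. Large values suggest breakdown, an indirect inference that microscopy can check.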